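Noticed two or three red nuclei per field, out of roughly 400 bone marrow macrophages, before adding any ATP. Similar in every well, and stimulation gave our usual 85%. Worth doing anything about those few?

No, two or three in 400 is under 1%, which is normal background death for bone marrow macrophages, and your usual 85% response says the assay is fine. Exclude cells that are already red in the pre-ATP image, or subtract the baseline, and carry on. I'd only look at harvesting and washing if it climbed past about 5%.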